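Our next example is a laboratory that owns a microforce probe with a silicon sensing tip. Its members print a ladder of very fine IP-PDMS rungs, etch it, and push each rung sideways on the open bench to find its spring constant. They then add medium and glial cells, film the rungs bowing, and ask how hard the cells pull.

Whichever instrument you own, do the pushing under liquid. Immersion itself can make such rungs around six times more compliant, whereas heating to 37°C and two days of incubation matter little. That ratio is established for just one design, so measure your own.

Push the submerged rung at its centre, take the slope of force against rung displacement, and multiply by the deflection a cell produces. Resist swapping in a calculated slope or applying a theoretical correction. Models that ignore built-in tension can fall three- to eightfold short of the wet stiffness.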